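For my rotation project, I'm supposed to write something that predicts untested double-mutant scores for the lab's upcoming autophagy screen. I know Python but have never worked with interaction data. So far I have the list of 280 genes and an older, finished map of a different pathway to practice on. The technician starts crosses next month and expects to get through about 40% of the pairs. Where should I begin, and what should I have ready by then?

Begin by rehearsing on the old map, because your most useful contribution may be choosing which pairs get crossed. You have 39,060 possible pairs and about 15,600 measurements. That is workable, but with half or more unmeasured, crossing a reference panel against every gene can give better predictions than scattering pairs randomly.

Load the old scores as a symmetric matrix, keeping untested pairs as NaN, never zero. Scores usually measure departure from the expectation based on single mutants, so most sit near zero. Ask about the sign convention and plot a clustered heatmap.

Next hide 60% and predict them, always hiding A with B and B with A together to avoid leakage. Start with zero and gene averages as baselines, then try scikit-learn's KNNImputer with 5 to 20 neighbors and a regularized low-rank model of rank 5 to 20. Compare correlation and precision and recall for strong interactions, tuning on a separate validation set. If neither beats the baselines, add features such as complex membership.

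Then choose the design. I'd default to 58 random genes crossed with everything, including each other (14,529 pairs). Finding similar genes takes shared partners, and scattering those crosses leaves only about 39, since overlap falls with the square of coverage. Panels don't always win, so mask the old map repeatedly under both designs at your coverage. Also try 25 to 30 diverse, interaction-rich genes crossed with everything and the remainder random. Choose those genes without peeking at hidden scores.

By next month, have a cross list, about 1,000 random pairs outside the panel reserved for final testing, and a script that runs from scores to predictions. Talk to the technician this week, since pinning whole plates may restrict which designs are practical.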